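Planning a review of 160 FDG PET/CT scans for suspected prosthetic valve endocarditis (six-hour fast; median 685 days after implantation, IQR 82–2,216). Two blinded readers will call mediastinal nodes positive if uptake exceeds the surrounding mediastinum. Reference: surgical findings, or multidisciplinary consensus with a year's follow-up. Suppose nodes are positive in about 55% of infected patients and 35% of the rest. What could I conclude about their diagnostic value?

Nodal uptake, defined this way, would be a weak sign that can neither confirm nor exclude prosthetic valve endocarditis. Sensitivity would be 55% and specificity 65%, giving likelihood ratios of about 1.6 for a positive result and 0.7 for a negative one. From a pretest probability of 50%, positive nodes would move me to about 61% and negative nodes to about 41%. With roughly equal groups, the 20-point difference would have a 95% interval of about 5 to 35 points, so the association would probably be real but of little clinical use.

Could sterile inflammation from implantation be hiding a good test? Reactive nodes are most plausible in the first weeks to months, whereas the median scan here is nearly two years after surgery and only a quarter fall within 82 days. As a rough check, suppose 70% of that early quarter were positive regardless of infection, with similar timing in both groups. The remaining patients would then have rates of about 50% with infection and 23% without, giving likelihood ratios of about 2.1 and 0.65. Even that generous allowance leaves a weak test, and removing postoperative false positives cannot recover the infected patients whose nodes are negative.

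I would report the accuracy figures with their confidence intervals and conclude that mediastinal nodes have little diagnostic value on their own. Diagnosis should continue to rest on uptake around the valve, echocardiography and blood cultures.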